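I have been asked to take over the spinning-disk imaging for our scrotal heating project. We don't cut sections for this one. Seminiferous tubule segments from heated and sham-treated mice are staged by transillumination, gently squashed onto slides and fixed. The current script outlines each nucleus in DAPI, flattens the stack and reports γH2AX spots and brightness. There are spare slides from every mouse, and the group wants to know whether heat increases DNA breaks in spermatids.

I should add an acrosome marker, look for overlap with γH2AX, and mask only at stages where I find it. Squashed spermatids still carry an acrosome against the nucleus, and anti-γH2AX may bind it, which our script would read as damage. That cross-reaction is unconfirmed, and labs disagree about whether round spermatids show such signal, so our own slides must decide.

Our controls can't settle it. Leaving out the primary removes unwanted binding too, and bright sex bodies only tell me that the intended target is recognized.

I'll stain the spares with DAPI, anti-γH2AX and about 5 µg/mL peanut agglutinin, using well-separated dyes, sequential exposures and single-stain slides to exclude bleed-through. I'll take planes about 0.3 µm apart and read them individually and orthogonally, since flattening puts acrosome on top of chromatin.

The deciding step is to survey every stage in sham mice for γH2AX tracing the granule, cap or ridge, especially VIII and X–XI. Where it does, I'll subtract the acrosome mask from the DAPI mask, first dilating it by our measured blur, which is greater axially. Elsewhere I'll keep the entire nucleus.

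A round spermatid will need a focus inside that region to count. I'll start at twice nucleoplasmic background across two planes, calibrate on untreated and irradiated tubules, and log inseparable signals as unscorable. For elongating cells, I'll take mean background-subtracted intensity in the region and match steps, because remodeling produces real γH2AX at roughly steps 9–12.

These settings need validating on our squashes. If I mask, I'll compare each mouse unmasked, masked and with a wider margin, reporting excluded volume and unscorable cells by group. A heat effect that vanishes may be acrosomal. Masked or not, any remaining effect needs an independent antibody plus TUNEL or comet. If we can get H2AX-null testis, staining that persists there is nonspecific.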